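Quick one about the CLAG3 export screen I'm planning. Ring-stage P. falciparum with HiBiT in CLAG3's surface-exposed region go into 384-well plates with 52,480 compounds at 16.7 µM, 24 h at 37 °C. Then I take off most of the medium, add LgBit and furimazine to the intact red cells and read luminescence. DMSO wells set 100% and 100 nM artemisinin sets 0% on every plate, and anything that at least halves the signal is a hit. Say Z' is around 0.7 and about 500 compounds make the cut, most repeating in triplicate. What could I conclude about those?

Let's work out what has to happen before we get light. A ring must stay alive, develop for most of a day, and deliver CLAG3 to the red cell surface. CLAG3 is made in the preceding schizont and brought in at invasion, so we are watching delivery of an existing pool, timed to maturation. Anything that kills or stalls the ring can prevent that. Our zero control makes the point, since artemisinin abolishes the signal without being a specific export inhibitor.

Now we put the rates side by side. Five hundred of 52,480 is about 1%. At 16.7 µM, a diverse library can easily contain roughly 1% or more of compounds that harm blood-stage parasites, enough to explain the entire list. Even a delay of several hours could halve a signal that is still rising at 24 hours. Selective inhibitors of one trafficking route should be much rarer.

We also leave compound behind. If roughly a fifth to a third of the final volume is old medium, we read in about 3 to 6 µM compound, enough for some to inhibit the luciferase or its assembly. That probably adds a smaller group of false hits. A Z' of 0.7 shows good separation of the controls, and triplicates show reproducibility, but poisons and enzyme inhibitors pass both tests.

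So we can conclude that these compounds reproducibly lower surface HiBiT luminescence, and most are probably general growth inhibitors. To find export inhibitors, we compare dose responses with an independent measure of viability and stage over the same 24 hours, and add compounds to untreated mature cells just before reading to expose assay interference. We then keep those that lower intact-cell signal while sparing development and total signal after lysis, and confirm reduced surface CLAG3 by protease accessibility.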